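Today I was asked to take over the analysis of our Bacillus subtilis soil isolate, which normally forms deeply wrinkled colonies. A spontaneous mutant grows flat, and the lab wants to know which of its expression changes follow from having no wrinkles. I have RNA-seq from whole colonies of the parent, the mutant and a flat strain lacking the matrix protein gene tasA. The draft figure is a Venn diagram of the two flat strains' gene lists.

The diagram assumes that removing TasA does nothing except flatten the colony. Yeast gives me reason to doubt that. Deleting the adhesin gene FLO11 changes many transcripts, even those of its upstream regulators, and mimics aneuploids that repress it. Yet cis3Δ, which largely preserves FLO11 expression, can be just as smooth with hardly any response. If our mutant represses tasA, my overlap might likewise reflect the missing protein.

Above all, then, I need a flat control that still expresses tasA.

1. I'll delete a few other structural matrix genes separately in the parent and keep mutants as flat as ours. I want two independent isolates of each, and of the tasA deletion, which becomes my probe of TasA loss.
2. I'll grow and sequence them with the parent and spontaneous mutant, then compute log2 fold changes from the parent. Any duplicated region needs excluding from normalization and correcting for dosage, by subtracting one for a doubling.
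3. I'll check that each candidate control keeps most of its tasA expression.
4. I'll take the equally flat strain with the least disturbed profile as my estimate of the shape effect. Anything flatness causes should show up even there, though some side effects may remain.
5. I'll graph each deletion against our mutant and examine how far the top responders move. Similar correlations would not establish similar magnitudes.
6. I'll call comparable changes in all flat strains candidate shape effects. Changes shared only with the tasA deletion fit reduced TasA, provided our mutant represses it, and might include causes of flatness. Changes peculiar to our mutant suggest other effects of its mutation.

I am borrowing this reasoning from one yeast background, where the signaling is still inferred. Restoring tasA expression in our mutant would help test it here. I'll also compare colony margins, and remember that bulk RNA blurs local responses. For now, the caption can say only that deleting tasA reproduces the shared changes.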